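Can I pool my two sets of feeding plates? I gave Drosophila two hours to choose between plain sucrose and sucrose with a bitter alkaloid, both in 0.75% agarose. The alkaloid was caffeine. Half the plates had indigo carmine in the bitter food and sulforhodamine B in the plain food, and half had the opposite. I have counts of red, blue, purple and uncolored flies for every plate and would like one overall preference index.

Yes, average across the two arrangements. A dye swap works as long as both dyes stay visible in both foods. It runs into trouble with papaverine, which can reduce the visibility of indigo carmine over time, exaggerating avoidance and hiding feeders. Papaverine therefore always goes in the red food. Your compound is caffeine, for which that problem has not been reported, so keep the swap and its benefit of canceling dye preference.

First, calculate participation on each plate as colored flies divided by all flies, and retain plates that reach 50%.

Next, calculate each index with the caffeine color first. Where caffeine was red, use (red − blue)/(red + blue + purple). Where it was blue, use (blue − red)/(red + blue + purple). Negative values then mean caffeine avoidance in both sets. Take care with this sign, because pooling raw colors would make a real aversion cancel out.

Finally, find the mean for each arrangement and average the two means. Report that value with the variation among plates, and give participation alongside it.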